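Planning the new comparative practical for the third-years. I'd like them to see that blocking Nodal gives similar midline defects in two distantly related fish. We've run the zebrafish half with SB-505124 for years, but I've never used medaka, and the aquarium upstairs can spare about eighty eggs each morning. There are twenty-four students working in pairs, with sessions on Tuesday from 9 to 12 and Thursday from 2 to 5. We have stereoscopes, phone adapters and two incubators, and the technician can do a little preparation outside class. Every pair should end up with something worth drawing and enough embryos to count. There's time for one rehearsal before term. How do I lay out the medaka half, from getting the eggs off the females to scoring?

I'd treat on Tuesday afternoon and score on Thursday, when medaka kept at 28 °C will have eyes and somites. Unlike zebrafish, medaka given SB-505124 before the blastula stage can disintegrate, so dosing must wait until after class.

1. Rehearse the exact timetable with 5, 7.5, 15 and 25 µM. Expect 7.5 µM to suffice, though your strain may differ. Pick the lowest giving clear defects with good survival, and photograph the results as a backup.
2. On Tuesday, have the technician net females shortly after lights-on and ease off the egg clusters with a wet brush.
3. Have students roll eggs gently on damp paper to remove filaments and select clear, cleaving ones. Expect five or six per pair.
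4. Give each pair two wells, each holding 2 mL of plain medium. Have the technician add drug or matched DMSO once the embryos look like blastulae (stages 10 to 11, roughly 6 to 8 hours after fertilization). Leave chorions on and incubate under foil. If that proves too harsh in rehearsal, check the stage at dosing first, then try washing them on Wednesday.
5. Three embryos per well is thin, so have the technician treat Monday's eggs identically, bringing each pair to about twelve. These older embryos will have darker eyes and be better for drawing.
6. On Thursday, score eyes as normal, close-set or fused and note missing somites, counting deaths separately. Roll eggs in agarose grooves for a head-on view, draw them beside the zebrafish, and pool class counts by age.

Ask the aquarium to separate the sexes overnight and reunite them each morning if spawning times are scattered.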